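A tissue engineer might reasonably assume that the more tumour-conditioned medium a chip receives, the better its blood vessels will model a tumour. Tumour markers do climb. At high proportions, however, the vessels become misshapen and carry fluid unreliably, probably from overstimulation, whereas one-third strength leaves them usable. An input can thus go on raising one measure after it has begun to damage the function that matters.

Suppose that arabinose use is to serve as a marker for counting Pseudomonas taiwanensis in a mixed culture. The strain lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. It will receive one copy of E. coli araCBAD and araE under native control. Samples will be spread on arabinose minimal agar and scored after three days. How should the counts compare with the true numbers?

The design strengthens one step, uptake, without evidence that it is limiting, and a step driven beyond its optimum can hold back the whole process. Transport corresponds to the conditioned medium, and colony formation to flow through the vessels, although the biology differs. The counts may therefore be too low, making a thriving strain look like a poor competitor. Late colonies may be mutants.

In this background, araE can cause long, variable lags on arabinose even as a single copy with its own promoter, probably because it is expressed too strongly. Whereas the chip needs some conditioned medium, these cells can grow well with no AraE at all.

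Build the marker from araC and araBAD, keeping their divergent promoter region. Findings vary between laboratories, so check pure cultures of independent clones, with and without araE, on arabinose and glucose plates for up to a week. Adopt the version whose arabinose counts promptly match its glucose counts.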